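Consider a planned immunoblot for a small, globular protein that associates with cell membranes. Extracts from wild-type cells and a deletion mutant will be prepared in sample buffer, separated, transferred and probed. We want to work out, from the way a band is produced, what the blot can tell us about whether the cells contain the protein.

In the linear range, specific signal can be written as S = kAFR. Here A is the amount of target in the aliquot, F is the fraction reaching the band on the blot, R is the fraction of that which the antibody recognises, and k is the detection gain.

Reading a blank as A = 0 assumes that preparation preserves F and R. Yet boiling erases the signal of native Helicobacter pylori ComFC with one antibody. Aggregation, lowering F, and loss of a folded epitope, lowering R, are untested explanations. For another protein, the effect of heat must be measured.

Split each extract in SDS buffer, boil half, and blot equal amounts together, using cold extracts, protease inhibitors and prompt loading. Identify the target by its absence from the mutant. Since A and k match, S(boiled)/S(unboiled) measures the change in the product FR, without separating its factors.

Two blanks give no ratio, so estimate the detection limit with folded, purified protein spiked into unboiled extract. Otherwise, omit boiling if it lowers the signal, and retain it if the signal is equal or higher.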